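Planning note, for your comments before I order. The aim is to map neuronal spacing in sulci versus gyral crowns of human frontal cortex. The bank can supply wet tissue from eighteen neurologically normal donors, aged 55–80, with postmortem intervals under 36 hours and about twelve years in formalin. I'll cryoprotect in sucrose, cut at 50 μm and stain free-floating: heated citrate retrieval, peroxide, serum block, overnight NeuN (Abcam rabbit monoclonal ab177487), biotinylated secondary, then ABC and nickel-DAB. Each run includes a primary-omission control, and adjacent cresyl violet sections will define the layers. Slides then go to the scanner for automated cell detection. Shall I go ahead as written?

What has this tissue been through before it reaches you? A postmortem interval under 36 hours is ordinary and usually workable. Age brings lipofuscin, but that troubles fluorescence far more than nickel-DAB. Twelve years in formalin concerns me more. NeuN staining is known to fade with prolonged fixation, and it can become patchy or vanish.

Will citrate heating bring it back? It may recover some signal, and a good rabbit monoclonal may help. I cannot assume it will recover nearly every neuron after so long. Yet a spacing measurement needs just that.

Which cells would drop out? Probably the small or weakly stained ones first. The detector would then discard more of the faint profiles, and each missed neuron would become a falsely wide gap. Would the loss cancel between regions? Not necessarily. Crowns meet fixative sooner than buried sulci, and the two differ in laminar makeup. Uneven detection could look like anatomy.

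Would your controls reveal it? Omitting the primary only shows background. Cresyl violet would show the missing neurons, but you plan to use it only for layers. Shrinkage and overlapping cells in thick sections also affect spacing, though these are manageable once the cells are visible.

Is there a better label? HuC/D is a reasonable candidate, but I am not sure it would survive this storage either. What about another antibody to NeuN itself? Antibodies against one protein can bind different sites, so one might fail where another works.

Which one is yours? Nothing in the protocol could reveal that, but it has been tested experimentally in long-fixed cortex. Ab177487 stains strongly at one year and shows almost no neurons from about five years on, even after citrate heating. The mouse monoclonal Abcam ab104224 fades somewhat but still labels all layers at twenty years. At twelve years, then, I should expect worse than a few missing cells. You would probably spend tissue from eighteen donors on nearly empty scans, and any spacing calculated from them would describe where the stain survived.

Does this hold everywhere? Not necessarily. The evidence is thin and other laboratories' results vary, so test it before cutting the whole series.

I would change the order to ab104224 with biotinylated anti-mouse. A practical starting dilution is 1:5,000, for 18 hours at room temperature after citrate retrieval, with the secondary at 1:200. Pilot it on the oldest blocks beside cresyl violet. You want stained nuclei and some cytoplasm throughout the grey matter, wherever the Nissl section shows neurons. If you see that in sulci and crowns alike, order the rest and go ahead.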